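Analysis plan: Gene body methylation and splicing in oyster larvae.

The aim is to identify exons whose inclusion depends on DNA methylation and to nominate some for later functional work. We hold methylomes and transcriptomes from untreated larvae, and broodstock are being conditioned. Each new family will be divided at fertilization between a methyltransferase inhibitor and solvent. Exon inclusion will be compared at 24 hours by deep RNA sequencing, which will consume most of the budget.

Establish which treatment actually demethylates these embryos before analyzing any splicing. A borrowed cytidine analog may disturb development while leaving methylation nearly intact, producing misleading exon candidates.

We will screen several inhibitors, including GSK-3484862 (about 5 µM) and zebularine (10–100 µM), against solvent in at least three families, measuring global methylation by enzymatic methyl sequencing. The lowest reproducibly effective dose preserving gastrulation and body plan will advance, even if its effect is modest. Confirming that loss with 80% power requires approximately 8(s/d)² + 2 families, where d is the mean paired loss and s is the standard deviation of the differences. Detecting splicing changes may require more.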